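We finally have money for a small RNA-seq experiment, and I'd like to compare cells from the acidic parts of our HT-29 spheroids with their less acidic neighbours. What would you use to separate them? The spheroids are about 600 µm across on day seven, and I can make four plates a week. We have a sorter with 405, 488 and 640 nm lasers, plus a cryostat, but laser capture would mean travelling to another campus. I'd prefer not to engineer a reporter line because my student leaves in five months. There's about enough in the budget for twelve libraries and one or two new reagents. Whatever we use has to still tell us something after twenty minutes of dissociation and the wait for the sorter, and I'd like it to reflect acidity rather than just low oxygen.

I'd label the intact spheroids with Alexa Fluor 647 pHLIP variant 3 and sort on your 640 nm laser. This peptide inserts into membranes at low extracellular pH, so it responds to acidity itself and can mark cells through dissociation, whereas dyes such as SNARF re-equilibrate. It also sticks to the outermost cells regardless of pH, so spend your second purchase on the non-inserting control, K-pHLIP, with a 488 dye.

- Pool one or two plates per replicate and label with 2 µM of each peptide in their conditioned medium. Allow 24 hours for inserted peptide to build up in the core.
- Wash, dissociate with Accutase, then keep everything cold. Gate out dead cells with DAPI, since they bind peptide nonspecifically.
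- Set compensation, then sort pHLIP-positive, control-negative cells and pHLIP-negative cells into lysis buffer, aiming for 20,000 cells each. Gating on pHLIP alone would mix rim cells into your acidic fraction. Six independent pairs fill your twelve libraries.

Pilot it first, because the pattern may vary between lines, insertion is reversible and proteases can remove label. Central cryosections should show little necrosis, a moderate rim in both channels, a dimmer band beneath, and a much brighter core with pHLIP only. Check that both flow signals survive your full dissociation and wait. Stronger medium buffering during labelling should reduce the core signal.

Acidity and hypoxia overlap in spheroids, so some hypoxia genes will come along regardless. To help separate them, test your top hits by qPCR in oxygenated monolayers at pH 6.5 and 7.4.

If retention is poor, a brief Hoechst 33342 pulse lets you sort bright outer from dim inner cells, though that reports only depth.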